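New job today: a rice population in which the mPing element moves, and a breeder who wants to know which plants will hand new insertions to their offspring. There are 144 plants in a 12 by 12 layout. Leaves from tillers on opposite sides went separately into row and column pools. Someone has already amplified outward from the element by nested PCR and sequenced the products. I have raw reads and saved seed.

What should count as evidence? I'd like two junctions and a respectable read count, but neither is dependable here. Amplification differences between flanks compound exponentially, so a real insertion can be faint or lack an end. The same flank should behave alike in different pools, though. My main evidence must be recurrence in separately sampled tillers.

First I'll confirm that the sampling really was separate. If one leaf fed both axes, a somatic sector could pass.

Next I'll keep reads with the expected mPing bases beyond the primer and an alignment beginning near the junction. The duplication is three bases, so reverse-read starts move two bases left. I'll sum the ends and treat a second junction as a bonus.

To avoid losing repetitive flanks, I'll retain reads with up to four equally good alignments, pick each insertion's best-supported location, and flag ties. Positions within about three bases get merged only if they share pools, because close neighbours can be distinct insertions.

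Then I'll normalize: count × mean pool total ÷ that pool's total. My detection floor will be low and will come from stray counts in unrelated pools. How strongly other insertions amplify is irrelevant.

A site above that floor in exactly one row and one column is a germinal call for the plant at the crossing, even with a tenfold mismatch. One axis alone means probably somatic. Presence everywhere means ancestral. Several rows and columns suggest a shared germinal insertion that needs individual genotyping.

For checks, row and column counts should correlate, and calls should spread evenly over pools. Pools crowded with single-axis sites point to active plants, so I'll scrutinize their intersections. I don't know how severe end bias is with this protocol, so I'll measure it among the two-axis calls. Finally I'll sow seed and test inheritance, deliberately including weak and one-ended calls.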